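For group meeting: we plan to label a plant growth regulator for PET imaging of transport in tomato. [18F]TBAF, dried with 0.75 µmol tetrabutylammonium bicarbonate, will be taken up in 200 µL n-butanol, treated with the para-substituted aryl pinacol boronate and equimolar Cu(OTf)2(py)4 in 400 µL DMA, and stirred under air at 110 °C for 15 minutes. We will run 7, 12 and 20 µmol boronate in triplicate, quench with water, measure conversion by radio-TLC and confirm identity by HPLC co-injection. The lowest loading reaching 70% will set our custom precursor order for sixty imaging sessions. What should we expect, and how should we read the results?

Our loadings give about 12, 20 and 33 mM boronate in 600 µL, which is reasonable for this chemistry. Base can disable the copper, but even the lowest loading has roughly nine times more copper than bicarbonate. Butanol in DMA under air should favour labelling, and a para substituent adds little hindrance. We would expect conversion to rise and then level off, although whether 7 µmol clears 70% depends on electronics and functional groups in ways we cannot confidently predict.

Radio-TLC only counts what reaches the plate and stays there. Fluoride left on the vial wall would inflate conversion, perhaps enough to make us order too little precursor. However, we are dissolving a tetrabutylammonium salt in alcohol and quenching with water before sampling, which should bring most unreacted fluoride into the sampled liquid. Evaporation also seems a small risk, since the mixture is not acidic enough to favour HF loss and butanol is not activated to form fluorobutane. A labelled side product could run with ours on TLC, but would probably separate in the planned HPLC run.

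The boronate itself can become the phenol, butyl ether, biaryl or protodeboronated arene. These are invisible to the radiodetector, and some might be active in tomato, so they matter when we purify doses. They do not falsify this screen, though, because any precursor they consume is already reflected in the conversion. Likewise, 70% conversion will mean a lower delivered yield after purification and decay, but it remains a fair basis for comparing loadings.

A fair comparison can still give the wrong requirement if something shared by all nine reactions holds conversion down. What have we fixed without testing it? One such choice is the sequence of additions. General principles would not single it out, but it has been observed experimentally that conversion can be much higher when copper and fluoride are stirred together before the boronate arrives. The gain can approach twofold when precursor is sparing, although there is little evidence on how widely it holds. Our planned curve could therefore make us buy more than we need.

We will start with triplicates at 7 µmol in each sequence. One set will follow the present plan. In the other, copper in 100 µL DMA will stir with the butanol solution of fluoride for five minutes at room temperature, followed by boronate in 300 µL DMA and the usual heating. We will finish the loading series with the better sequence and only then apply our 70% rule to the purchase.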